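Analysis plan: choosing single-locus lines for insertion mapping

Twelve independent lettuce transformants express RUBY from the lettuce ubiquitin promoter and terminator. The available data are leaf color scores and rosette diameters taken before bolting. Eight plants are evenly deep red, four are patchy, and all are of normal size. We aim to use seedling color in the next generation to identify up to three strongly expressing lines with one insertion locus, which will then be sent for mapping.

Source of progeny. The primary analysis will use crosses to wild type. Large selfed families cannot be assumed, because deep red plants with this cassette typically set about 0–50 selfed seeds regardless of vigor or yellow pollen. Male sterility is the likely reason, so transformants will be the female parents. Donors sown on staggered dates will supply pollen, which we will wipe onto stigmas from first flowering. Tagged heads will be harvested about two weeks later, separately from selfed heads. Patchy plants will remain as reserves.

Sample size. We will seek 40–50 cross progeny per line and report much smaller families as unresolved. Since the fertility evidence is limited, filled seed will be recorded for both kinds of head.

Classification. For k unlinked loci, the expected pigmented share is 1 − (1/2)^k, giving 50% for one and 75% for two. Each line will be tested against both by exact binomial tests. Selfed families will be assessed separately against 1 − (1/4)^k. Pink seedlings count as carriers. Patchy seedlings will be listed separately as probable silencing, and green seedlings will be genotyped if overrepresented.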